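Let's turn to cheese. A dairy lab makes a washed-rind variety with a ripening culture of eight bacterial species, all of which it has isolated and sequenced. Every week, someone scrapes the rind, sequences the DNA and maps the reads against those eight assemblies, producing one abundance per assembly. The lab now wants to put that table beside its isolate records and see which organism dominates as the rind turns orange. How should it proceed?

Join the tables by isolate name and plot the abundances by week. You would need more care if a marker-based profiler such as MetaPhlAn had produced the numbers, because it can report an organism under a different species bin from its closest whole-genome match. Then you would profile simulated reads from your isolates to learn their labels. But remember what these rind reads were mapped against: the lab's own eight assemblies. Every number already carries the right isolate's name, so that extra check has nothing to resolve.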